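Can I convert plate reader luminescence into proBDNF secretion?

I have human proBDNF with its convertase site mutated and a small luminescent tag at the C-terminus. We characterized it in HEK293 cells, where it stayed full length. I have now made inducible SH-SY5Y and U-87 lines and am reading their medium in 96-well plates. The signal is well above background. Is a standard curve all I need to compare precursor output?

You also need to know what carries the tag in each line. A C-terminal tag glows on both precursor and cleaved product, and a mutant that stays intact in HEK293 may be cut elsewhere by another host's proteases.

GDF15 is a useful warning. Its R193A mutant resists processing in SW480 but still produces mature-sized protein in Caco-2, possibly at a second convertase motif at residues 209–212. The evidence is limited to immunoblots and that site is untested, so it gives you a reason to check BDNF without predicting the answer.

1. Read through the complete precursor, including mature BDNF, and flag any two arginines separated by two residues. Some of these candidates may be hidden by folding.

2. Calculate the fragments at 0.11 kDa per residue, plus tag and glycans, and note which keep the tag. A cut near the original site can mimic normal maturation.

3. Collect medium from empty vector, wild-type and mutant cultures of both new lines under your assay's induction conditions. Include HEK293 as the working reference. Do not substitute lysates, which can miss cleavage.

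4. Separate the reduced samples by size and detect the tag on a blot. Calculate mature signal / (mature signal + precursor signal), then compare mutant with wild type within each line. Any precursor left behind in the matrix will make processing look greater.

5. Where a mature-sized product persists, test convertase and metalloproteinase inhibitors one at a time. Locate the cut by identifying the product's N-terminus, or mutate the suspected second site as well and confirm that the protein is still secreted.

Your standard curve reports precursor only in lines where the cleaved product is negligible. Elsewhere it reports total tagged BDNF, and you should change the host or construct before calling the reading proBDNF.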